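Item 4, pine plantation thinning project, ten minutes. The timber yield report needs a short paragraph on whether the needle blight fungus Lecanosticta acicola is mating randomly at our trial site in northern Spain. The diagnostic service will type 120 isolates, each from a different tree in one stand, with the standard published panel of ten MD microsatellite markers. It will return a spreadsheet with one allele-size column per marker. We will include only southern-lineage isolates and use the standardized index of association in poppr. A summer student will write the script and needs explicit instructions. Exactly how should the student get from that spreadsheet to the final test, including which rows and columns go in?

Your rows matter because this fungus spreads by splash-dispersed conidia as well as sexual spores. Different trees can carry the same clone, and those repeats create association between markers even when mating is random. The test therefore needs one representative per multilocus genotype. Mixing lineages would do similar damage, but your restriction handles that, provided the service supplies lineage assignments. A single stand leaves little reason for geographic subdivision.

The columns need thought too. Markers that are invariant within the southern lineage contribute nothing, and low diversity can leave few genotypes and little power. The test also treats loci as independently inherited, which a panel useful for identifying strains does not guarantee. Two markers lying close together could remain associated despite regular sex, and clone correction would not remove that signal. I cannot confirm that this affects the MD panel, but locating the primers in a genome assembly is a short job.

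Allele sizes can serve directly as category labels, since this index ignores repeat length. The isolates are haploid, so the student must override the diploid default. Missing calls can distort genotype matching, making complete rows simplest. A significant positive result indicates departure from random mating, while a nonsignificant one is only compatible with it.

Keep southern-lineage rows with complete, single-allele calls. To cover the risk of linkage, BLAST the primers against the L. acicola genome, keeping only the most diverse marker among any within 50 kb. Import only retained, variable marker columns using df2genind with ploidy = 1, apply clonecorrect with strata = NA, set a seed, and run ia with sample = 999. Report rbarD, its p-value, and genotype and locus counts. I am confident in this procedure, less so in its power.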